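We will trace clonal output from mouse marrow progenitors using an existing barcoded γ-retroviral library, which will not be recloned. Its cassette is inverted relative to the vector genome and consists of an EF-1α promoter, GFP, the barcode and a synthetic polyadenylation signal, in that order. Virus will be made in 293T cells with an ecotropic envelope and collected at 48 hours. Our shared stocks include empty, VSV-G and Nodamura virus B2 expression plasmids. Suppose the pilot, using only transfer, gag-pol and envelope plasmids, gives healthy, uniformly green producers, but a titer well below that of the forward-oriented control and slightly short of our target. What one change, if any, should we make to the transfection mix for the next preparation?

Healthy, uniformly green producers argue against poor transfection or toxicity, and the better forward control suggests that gag-pol, the envelope and the harvest time are adequate. Green cells do not show that packageable genomes are plentiful, however, because GFP comes from the internal promoter.

The orientation is the useful clue. EF-1α makes an abundant transcript complementary to the vector genome, so the two can form double-stranded RNA, inviting cleavage and antiviral responses. Nodamura B2 binds double-stranded RNA and shields it from Dicer, which makes it the natural addition. VSV-G would change entry and particle stability without supplying more genomes, and the ecotropic envelope already suits mouse progenitors.

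If a well-executed B2 preparation gave no improvement, the likeliest explanation would be that the loss occurs where B2 cannot act, as opposing polymerases interfere with each other on the plasmid. That may contribute, but transfected cells carry many templates, and their transcripts can pair whichever copy they came from. I would expect a meaningful share of the loss to occur after transcription, and you need only a partial recovery. A severe translational shutdown through PKR seems less likely with such healthy, green cells, although a milder response remains possible.

The synthetic polyadenylation signal should not truncate the genome, since it works in the opposite direction. Nor should B2 alter the progenitors' clonal behavior, because its plasmid lacks a packaging signal and is not part of the vector. Its binding is largely independent of sequence, so I would not expect it to favor particular barcodes.

I would add the B2 plasmid at about a tenth of the total DNA, keeping the amounts of the other three plasmids unchanged. Run one matched dish with empty plasmid in its place, and compare functional titers on mouse cells such as NIH 3T3. I am fairly confident that this will close a small shortfall, though I would not expect it to match the forward control.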